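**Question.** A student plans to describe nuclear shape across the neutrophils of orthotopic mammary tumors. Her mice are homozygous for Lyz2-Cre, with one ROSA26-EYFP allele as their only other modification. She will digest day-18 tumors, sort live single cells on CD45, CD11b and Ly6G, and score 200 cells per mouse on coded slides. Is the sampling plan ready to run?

**Model answer.** A reporter strain raises the question of whether a tool reaches its entire target, since cells that escape can distort conclusions about the whole. Implant breakdown, for example, continues after neutrophil depletion, possibly because a few neutrophils remain.

In mammary tumors, homozygous Lyz2-Cre can leave roughly four in five neutrophils without EYFP, far more than in healthy blood. This is unexplained and inconsistent between labs, so anyone selecting by EYFP should measure coverage first.

For that gap to bias a sample, however, collection must depend on the label. Her gates use antibodies alone, and no experimental gene needs deleting. Fluorescent and dark neutrophils reach her slides alike. She should go ahead, sorting on the three surface markers and scoring 200 cells per mouse.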